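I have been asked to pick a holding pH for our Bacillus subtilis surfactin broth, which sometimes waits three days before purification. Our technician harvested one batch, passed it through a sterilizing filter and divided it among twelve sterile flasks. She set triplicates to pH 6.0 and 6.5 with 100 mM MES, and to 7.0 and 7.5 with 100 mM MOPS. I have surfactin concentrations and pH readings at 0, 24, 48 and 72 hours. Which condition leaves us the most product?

Seeing MES and MOPS beside surfactin numbers makes me pause. In growing B. subtilis cultures, 100 mM MES can suppress lipopeptide production severalfold, and changing buffers partway along a pH series then makes the acidic end look worse than it is. If these flasks were making surfactin, I would want MOPS throughout, even at the cost of a little more drift.

But this broth was filter-sterilized before either buffer went in. All the surfactin had already been made, and there are no cells whose production could be suppressed. Choosing each buffer by its pKa was sensible, and I can treat this as an ordinary storage comparison.

First, I will check that the pH readings stayed near their targets and that the assay standards agreed across the four sampling days. I will also look over the starting concentrations, since an immediate loss on adjusting the pH would count against a condition.

Second, I will calculate the percentage remaining in each flask as 100 times its concentration at a given time divided by its own starting concentration.

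Third, I will plot those percentages against time and compare the 72-hour means with confidence intervals, using the flask as the replicate. All twelve came from one harvest, so the intervals will say nothing about variation between batches.

Fourth, I will ask whether any flask with a loss showed haze or sediment. Surfactin becomes less soluble as broth is acidified, so a lower dissolved concentration need not mean that it has broken down.

Finally, I will recommend the condition that leaves the most recoverable surfactin after three days, stating both its pH and its buffer. If several are indistinguishable, I will take whichever suits the next purification step. Should that be one of the MES conditions, I have no reason to avoid it.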